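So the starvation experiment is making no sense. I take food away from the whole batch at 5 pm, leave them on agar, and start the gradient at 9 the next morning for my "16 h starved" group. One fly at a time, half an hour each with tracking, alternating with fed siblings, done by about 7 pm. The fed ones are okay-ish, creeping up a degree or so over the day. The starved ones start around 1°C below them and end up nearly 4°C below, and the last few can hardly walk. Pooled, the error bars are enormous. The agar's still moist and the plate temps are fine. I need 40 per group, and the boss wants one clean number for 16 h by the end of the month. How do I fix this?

Your "16 h" group is really a 16 to 26 h time course, because the flies keep starving while they wait. The last ones are probably so weak that they get stuck at the cold end. The fed flies' upward creep fits the normal daily rhythm, so you need to control both starvation length and clock time.

1. Shorten the trials. A lone fly usually settles in about three minutes, so take one reading then. Starved flies may differ, so first compare 3, 10 and 20 minutes in your morning tracks, about a dozen per group, and wait longer if the drift matters against 1°C.
2. Stagger food removal. Move separate vials to agar at 5, 5:30, 6 and 6:30 pm, and test them at 9, 9:30, 10 and 10:30 respectively, with spares in each.
3. Flip fed siblings onto fresh food at the same times, and alternate which group goes first, keeping starved flies within half an hour of 16 h.
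4. Run twelve pairs a day for four mornings, setting crosses now to keep ages matched. Decide beforehand how to exclude immobile flies.
5. Report the starved minus fed difference with its 95% confidence interval, using day as a block.

If they need the full half hour, run four pairs a day for ten days, or add lane dividers. Four lanes would finish it in three mornings.

Expect a difference near 1°C, as in your earliest runs, and check now that their scatter makes 40 enough. Keep the existing data, plotted against actual hours starved, as a pilot time course, though it is confounded with time of day.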